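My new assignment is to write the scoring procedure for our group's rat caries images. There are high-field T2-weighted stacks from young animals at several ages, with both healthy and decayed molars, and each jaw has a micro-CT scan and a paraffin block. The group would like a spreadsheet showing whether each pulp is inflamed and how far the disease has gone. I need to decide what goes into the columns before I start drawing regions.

My first thought was a column for a bright horn under the lesion. But what would healthy teeth score? Almost all have bright horns, and moderate caries looks no different, so that column would tell me nothing. Peak brightness will not rescue it, because inflammation can spread without a measurable increase in the maximum.

I need to record extent. I will enter age and micro-CT depth first, keeping animals under six weeks apart because their apices may be open. Then I will compare neighboring slices with sound teeth of matching age and choose among three entries: indistinguishable from normal, bright beyond the horn, or dark around an exposure. The last suggests the most severe disease, so I must make sure nobody reads it as healing.

To document darkening, I will divide the pulp maximum just below the lesion by that slice's deep masseter maximum. A mean would sink whenever I clipped dentin.

These categories have no established accuracy. I will try them on sound teeth I have set aside, then request CD43 and CD68 staining. Any claim about early pulpitis has to come from those sections.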